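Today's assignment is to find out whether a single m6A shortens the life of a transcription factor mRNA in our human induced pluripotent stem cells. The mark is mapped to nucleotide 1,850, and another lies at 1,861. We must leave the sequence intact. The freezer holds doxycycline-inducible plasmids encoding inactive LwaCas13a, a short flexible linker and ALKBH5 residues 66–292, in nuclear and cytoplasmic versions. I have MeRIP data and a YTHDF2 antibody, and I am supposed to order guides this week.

Guide placement will decide whether anything happens. My instinct is to bind beside the site, because ALKBH5 prefers single-stranded RNA. With this fusion, though, the spacer should cover the adenosine, and even a 3-nt gap can leave it methylated. The long reach reported for full-length ALKBH5 on dCas13b does not transfer. Nobody knows how the domain gets at a covered base.

1. I will call 1,850 position 0 and take −14 to +13, which is 1,836–1,863. Once I have checked that this 28-nt window is unique, its reverse complement becomes my spacer.

2. The best position within the spacer is unsettled, so I will also try 1,830–1,857 and 1,842–1,869, keeping whichever demethylates best. The sharp boundary rests on one site, so I will check it with a flanking guide as a likely negative.

3. I will use the cytoplasmic version, since YTHDF2-mediated decay happens there. The nuclear one may demethylate without raising abundance.

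4. After about 24 hours of induction, I will run SELECT, the elongation and ligation qPCR assay. ΔCt is the site's Ct minus that of an unmethylated position on the same transcript. ΔΔCt is induced ΔCt minus uninduced ΔCt, and relative product is 2^(−ΔΔCt). More product means less methylation. I expect partial removal, perhaps approaching half. MeRIP would pool my two sites and could understate the change.

5. I will assay 1,861 separately, because the evidence that close neighbours are spared is only indirect.

6. I will include a non-targeting guide and run my chosen guide with the inactive H204A fusion. The guide covers YTHDF2's binding site, so only a loss of input-normalised RIP signal beyond that with H204A counts as an effect of demethylation.

Then I can compare abundance and decay across these conditions. If we ever change the Cas13, linker or enzyme, I will tile overlapping and flanking guides afresh.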